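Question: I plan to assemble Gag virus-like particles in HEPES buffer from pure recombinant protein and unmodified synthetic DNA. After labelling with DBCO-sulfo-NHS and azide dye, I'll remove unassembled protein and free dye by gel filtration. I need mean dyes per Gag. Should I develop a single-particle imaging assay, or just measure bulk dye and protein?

Best answer: A bulk ratio gives one component credit for all the signal, which misleads if something else in the sample contributes. That happens with Gag particles pelleted from cell culture, where accompanying extracellular vesicles can take nearly all the dye and leave most Gag particles undetectably labelled.

It requires a second carrier, though. Your particles are built from pure ingredients, with no cells or membranes to supply vesicles. Once the column has removed the small species, the bound dye belongs to assembled Gag.

Take the bulk route. Measure dye by absorbance, determine Gag concentration with your usual protein assay, and report the molar ratio as mean dyes per Gag.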